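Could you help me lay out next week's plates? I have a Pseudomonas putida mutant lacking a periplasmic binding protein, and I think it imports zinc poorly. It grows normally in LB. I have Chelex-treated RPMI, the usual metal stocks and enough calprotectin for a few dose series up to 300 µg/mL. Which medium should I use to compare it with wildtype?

The usual first choice is to keep both zinc and manganese low. Calprotectin binds both, however, so manganese starvation can drag wildtype down to your mutant's level.

Spend your protein chiefly on a series with 25 µM MnCl₂ and no added zinc, restoring calcium, magnesium and iron. Your highest dose captures about 300/24 = 12.5 µM manganese, leaving a surplus while zinc stays scarce. Look for a mutant disadvantage that disappears when you also supply 25 µM zinc. Experience elsewhere is mixed, so try a small plate first to check doses and manganese tolerance.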